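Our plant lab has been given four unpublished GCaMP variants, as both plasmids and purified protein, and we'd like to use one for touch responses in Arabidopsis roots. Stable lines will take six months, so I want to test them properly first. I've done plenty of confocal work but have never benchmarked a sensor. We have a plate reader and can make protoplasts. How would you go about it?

I'd rank the proteins on the plate reader, then test the best two in protoplasts, alongside an established sensor such as GCaMP6s.

Titrate 0.5 µM protein in triplicate in EGTA/CaEGTA buffers spanning zero to about 40 µM free calcium, with 100 mM KCl and 1 mM free magnesium, at pH 7.2 and 22 °C. Cytosolic magnesium can brighten calcium-free GCaMP, shrinking some variants' range more than others, so omitting it could hide your best candidate. Check that the ranking holds at 0.5 and 2 mM.

Read at 485/515 nm, favoring a visible baseline and large change between 100 nM and 1 µM. Repeat the endpoints at pH 6.8, because touch also shifts cytosolic pH.

Cotransfect protoplasts with mCherry, then compare resting brightness and responses to cold or hypo-osmotic shock, including buffer-only controls.

Transform both finalists using the UBQ10 promoter, which silences less than 35S. You can test touch responses and root growth in T1 seedlings, months before having homozygous lines.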